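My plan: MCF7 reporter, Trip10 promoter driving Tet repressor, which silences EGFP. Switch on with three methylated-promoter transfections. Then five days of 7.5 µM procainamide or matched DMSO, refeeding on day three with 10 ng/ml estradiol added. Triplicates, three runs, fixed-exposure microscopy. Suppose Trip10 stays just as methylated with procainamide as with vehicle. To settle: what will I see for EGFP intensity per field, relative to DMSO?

Intensity per field depends on cell number as well as brightness per cell, so a drug that thinned the culture could pass for a demethylating agent. That would require procainamide to kill or slow MCF7 at 7.5 µM. This is only about 2 µg/ml, below the roughly 4 to 10 µg/ml maintained in patients' plasma, and growth inhibition generally takes far more. Both arms get the same DMSO, refeeding and estradiol, so they should reach similar densities.

With methylation unchanged, Trip10 stays silent, Tet repressor stays low and EGFP stays on. I expect intensity per field to be about the same as with DMSO, a ratio near 1 within replicate scatter.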